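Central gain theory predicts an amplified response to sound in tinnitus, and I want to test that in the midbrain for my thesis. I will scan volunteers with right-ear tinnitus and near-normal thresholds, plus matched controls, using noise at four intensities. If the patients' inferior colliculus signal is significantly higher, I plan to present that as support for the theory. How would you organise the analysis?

Make the result pass two checks, because one significant test may reflect how you measured. In one-sided tinnitus, higher responses with hand-traced colliculi and per-condition voxels can become non-significant with a template and fixed voxels.

The border likely matters most, so first change only that, comparing a template with tracings made without knowing the group. Then change only the selection, comparing the top 10% at each intensity with one set for all four. Judge the group gaps by size and confidence interval. Argue firmly for amplification only if the gap holds throughout.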